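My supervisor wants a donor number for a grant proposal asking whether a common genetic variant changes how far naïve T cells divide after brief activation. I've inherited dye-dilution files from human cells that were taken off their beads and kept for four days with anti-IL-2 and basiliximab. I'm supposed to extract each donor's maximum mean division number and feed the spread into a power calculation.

Those maxima depend on late samples, when blockade alone leaves few survivors. I could mistake counting noise for donor variation and recruit the wrong number.

I'll rerun with 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Despite exceeding neutralizing capacity, that should preserve cells without prolonging division. Only one laboratory's work supports the dose, so I'll check both effects against antibodies-only wells and lower it if division increases. Then I'll weight each generation i by its live count/2^i and use the spread of donors' peak means.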